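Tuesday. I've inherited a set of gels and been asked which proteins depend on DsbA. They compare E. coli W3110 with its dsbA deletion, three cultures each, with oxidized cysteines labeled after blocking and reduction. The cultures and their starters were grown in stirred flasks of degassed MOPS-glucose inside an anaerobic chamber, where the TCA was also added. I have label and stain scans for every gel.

My first question is whether anything could have supplied the mutant's disulfides and hidden its defect. That happens in aerated cultures, where some substrates oxidize without DsbA faster than growth adds new reduced protein. With flasks shaken in room air, I would ask for both strains again in full, sealed tubes next to an aerobic pair.

These flasks were in an anaerobic chamber, though, from the starters through to the acid quench. Oxygen was not available to drive that background reaction, so regrowing in sealed tubes would gain me nothing. I'll analyze the gels as they are.

I'll put label and stain on a common scale using EF-Tu, GapA and GroEL, work out label per protein for each spot, and divide W3110 by the deletion. Anything at 1.5-fold or above across the replicates goes on my list, provided it is an envelope protein with conserved cysteine pairs. I'll also note spots missing from the mutant, since they may have been degraded. OmpA will be my routine positive control, and the report will state the growth conditions.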